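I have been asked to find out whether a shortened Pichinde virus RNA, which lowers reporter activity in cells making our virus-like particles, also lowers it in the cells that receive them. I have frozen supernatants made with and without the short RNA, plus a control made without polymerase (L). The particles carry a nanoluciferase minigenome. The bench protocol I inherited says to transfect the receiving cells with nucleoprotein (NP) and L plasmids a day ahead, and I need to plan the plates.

Light in a receiving cell comes from a delivered minigenome being copied and transcribed by NP and L. A defective genome probably interferes by competing for those proteins. If I supply plenty, I may relieve the competition and let a smaller delivery catch up, so the wells could look alike even though less minigenome arrived.

My main readout will therefore be untransfected cells. I will split each supernatant between those and a set given NP and L, then divide the signal with the short RNA by the signal without it within each set. A ratio below one that moves toward one with helpers would indicate masking.

First I need to know that untransfected cells are bright enough. Their control signal must clearly exceed the no-L background and fall when I dilute the supernatant. If they are too dim, I will scale helper doses to well area, titrate them, and repeat the dilutions before believing a negative.

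The evidence for masking comes only from a Tacaribe virus system, so my paired plates will have to show whether it applies here.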